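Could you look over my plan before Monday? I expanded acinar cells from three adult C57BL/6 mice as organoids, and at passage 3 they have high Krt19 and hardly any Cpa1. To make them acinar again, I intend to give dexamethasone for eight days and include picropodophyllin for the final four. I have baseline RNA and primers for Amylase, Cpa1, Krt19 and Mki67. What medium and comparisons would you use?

You could see Krt19 and Mki67 fall and declare success while your treatment holds enzyme expression down. Both drugs are early triggers. Beyond day 4, dexamethasone reduces Amylase and Cpa1, and picropodophyllin reduces at least Amylase.

Move both to the beginning. Give 10 µM dexamethasone with 0.2 µM picropodophyllin on days 0 and 2, change completely to medium without either on days 4 and 6, and collect on day 8.

Throughout, use EGF-free Advanced DMEM/F12 with B-27, HEPES, GlutaMAX, 1 mM each of N-acetylcysteine and nicotinamide, 4 µM CHIR-99021, 5 µM DAPT, 0.25 µM CP-673451, and 2 µM each of JNK-IN-8, IDE1, DMH1 and tofacitinib.

For each mouse, run this schedule alongside base alone and eight days of both drugs. Sample on days 0, 4 and 8, and rank the schedules by Amylase and Cpa1. Expect a strong late rise after withdrawal, though only partial recovery. How much the benefit varies between animals is poorly established, so report each mouse separately.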